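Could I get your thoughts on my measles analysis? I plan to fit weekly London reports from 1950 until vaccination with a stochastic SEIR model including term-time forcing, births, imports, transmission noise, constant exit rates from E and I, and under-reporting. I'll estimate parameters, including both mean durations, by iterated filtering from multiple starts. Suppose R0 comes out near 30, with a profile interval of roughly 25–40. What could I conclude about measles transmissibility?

This model infers R0 largely from how depleted susceptibles must be to reproduce the cycles, assuming everyone mixes alike. But measles spread mainly among schoolchildren, so that extrapolates their contact rates to everybody. Constant exit rates also make both durations exponential, whereas real ones are fairly tight, and the fitted means and R0 can shift to compensate. Could that matter? Infection at roughly age five, with a seventy-year lifespan, crudely suggests 14, well outside your interval, which only covers uncertainty within your model.

So measles is highly transmissible, but 30 isn't established as its biological R0. I'd refit with Erlang stages and age structure, then check the implied age at infection.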